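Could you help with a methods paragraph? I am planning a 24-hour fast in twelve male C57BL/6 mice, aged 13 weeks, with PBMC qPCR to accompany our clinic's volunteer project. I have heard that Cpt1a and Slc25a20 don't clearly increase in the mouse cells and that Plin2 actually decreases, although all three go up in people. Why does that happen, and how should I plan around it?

Species is a likely explanation, but it isn't established. Fast length, baseline feeding and circadian phase also differ, and your mice may simply be at another stage of fasting. Matched time courses in both species would settle it.

Your plan needn't wait for that. Since the pattern varies among labs, measure those three genes alongside Srebf1, Insig1 and Scd1 in each mouse, fed and fasted, at one clock time. Insisting on the human pattern could cost you good samples. If the added three fall across the group against stable references, report the response as confirmed.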